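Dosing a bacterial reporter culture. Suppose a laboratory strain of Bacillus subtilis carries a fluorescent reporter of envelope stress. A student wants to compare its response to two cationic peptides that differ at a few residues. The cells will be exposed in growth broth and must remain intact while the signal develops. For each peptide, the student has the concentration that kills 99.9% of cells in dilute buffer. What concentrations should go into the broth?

It is tempting to raise both doses by one factor, since salt often weakens cationic peptides. Close relatives, however, need not lose activity equally. One cecropin D derivative inhibits dilute Candida albicans cultures in RPMI at its buffer killing concentration, while an analogue requires some 30 times its own. Whether bacteria in broth show a similar split is not established, and hydrophobicity is not a proven guide. The student therefore has to measure each peptide.

Prepare two independent twofold series in the broth, each extending below as well as above the buffer value. Match the cell density and exposure time of the reporter experiment, and include an untreated culture. Measure metabolic activity with XTT, find the concentration that reduces it by 90%, and examine lower doses with Sytox Orange. If the series jumps from no effect to leaky cells, fill the gap with finer steps. Intact membranes do not prove survival, so count colonies when that matters. Run the reporter at each peptide's own partly inhibitory dose with mostly intact membranes.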